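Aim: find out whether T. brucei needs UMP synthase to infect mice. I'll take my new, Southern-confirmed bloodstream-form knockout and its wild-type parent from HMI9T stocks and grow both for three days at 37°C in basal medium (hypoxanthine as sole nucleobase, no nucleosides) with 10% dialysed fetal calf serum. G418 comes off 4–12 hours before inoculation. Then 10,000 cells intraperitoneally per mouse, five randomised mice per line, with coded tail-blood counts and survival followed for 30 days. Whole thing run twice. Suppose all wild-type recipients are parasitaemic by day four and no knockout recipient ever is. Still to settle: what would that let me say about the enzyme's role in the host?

The comparison assumes that both groups receive 10,000 equally healthy parasites, differing only in UMP synthase. Identical preculture appears to ensure this, but its effects do not cancel. Hypoxanthine is a purine, the medium has no nucleosides, and dialysis removes the serum's uracil and uridine. The wild type makes its own pyrimidines and grows normally, while the knockout has neither synthesis nor anything to salvage.

Three days is roughly ten normal doubling times, and internal nucleotide pools would support very little of that growth. Bloodstream forms tolerate such starvation poorly, so the knockout should arrest early and be largely dead or badly damaged by inoculation. Adjusting both suspensions to the same count would not repair this, because even a motile cell may be unable to divide again. The effect is large enough to explain the entire result, and repeating the experiment would reproduce it. It also matters because mouse plasma contains pyrimidines that a healthy knockout might salvage.

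G418 is a lesser concern. Provided both lines carry the resistance marker, as with a single-marker parent, it should affect them similarly, and little would be carried into the mice after removal.

The result would therefore show only that pyrimidine-starved knockouts fail to infect, leaving the enzyme's role in the host unresolved. Both lines should instead be grown in HMI9T or with enough uracil to support normal knockout growth, harvested in logarithmic phase, and washed just before injection. Limiting-dilution culture of each inoculum in supplemented medium would confirm comparable viability, and an add-back line would tie any defect to the gene. If healthy knockouts still fail while the add-back infects, that would support a requirement for UMP synthase in establishing infection at this dose and by this route.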